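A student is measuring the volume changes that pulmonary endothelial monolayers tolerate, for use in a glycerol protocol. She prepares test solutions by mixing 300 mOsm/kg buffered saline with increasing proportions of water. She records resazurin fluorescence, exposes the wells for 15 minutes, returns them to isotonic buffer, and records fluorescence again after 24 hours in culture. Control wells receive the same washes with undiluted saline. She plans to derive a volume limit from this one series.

An osmotic injury curve can reflect the solute added to move water as well as the volume change itself.

**1. When does that call for a second series, and does she need one?**

It matters when cells are shrunk with added solute. Sucrose can be more damaging to adherent endothelium than NaCl at equal nominal osmolality, so a shrinkage limit should satisfy matched series of both. Not every laboratory finds this, and it should be checked in the cells concerned. This student, however, adds only water. Her cells swell, and there is no added sugar or salt whose identity could affect the curve. Her single dilution series is appropriate.

**2. How should she turn the readings into a limit?**

She should first measure each solution's osmolality. For every well, she divides the final fluorescence by the initial fluorescence, then divides by the mean of that ratio in the controls. This yield allows for differences in cell number, overnight growth and routine washing.

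Next, she plots yield against osmolality, fits a smooth curve, and inspects the wells for cell loss. She chooses an osmolality comfortably above the point where further dilution appreciably lowers yield. Dividing 300 by that value gives the maximum relative osmotically active volume. If she were to choose 150 mOsm/kg, for example, the osmotically active volume would be allowed to double.

**3. How can she use the result?**

She can use it as the ceiling on swelling during glycerol removal, when water enters the cells faster than glycerol leaves. She should size the washout steps so that the predicted volume stays under that ceiling, then confirm recovery with the entire protocol. The number applies to her cells and exposure conditions. Shrinkage during loading and glycerol toxicity are separate questions with their own experiments, and neither prevents her from analyzing this series as planned.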